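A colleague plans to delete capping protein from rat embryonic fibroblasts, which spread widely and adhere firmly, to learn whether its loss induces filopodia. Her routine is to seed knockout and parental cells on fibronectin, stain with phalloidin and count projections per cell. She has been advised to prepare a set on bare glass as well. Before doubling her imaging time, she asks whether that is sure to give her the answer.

Without the glass, she could count accurately and still wrongly conclude that the deletion induces no filopodia. That is what happens with NIH 3T3 capping protein knockouts. On fibronectin they fill with stress fibers and build more and larger focal adhesions than parental cells, whereas on bare glass or poly-L-lysine they make numerous filopodia.

So yes, the remedy works in NIH 3T3 knockouts. Whether her rat cells respond alike is not established, and glass cannot promise her a positive. Their firm adhesion is reason enough to include it before accepting a negative.

She should coat one set of coverslips with fibronectin at 20 µg/mL for one hour and leave another bare. Both genotypes go on both surfaces, with the same serum and the same time between seeding and fixation. The knockouts may hold poorly to glass, so she should wash and fix gently. After phalloidin staining, she should subtract the mean parental count from the mean knockout count on each surface. She should also film living cells to see that the projections grow outward, since a loosely attached cell can pull back and leave retraction fibers that resemble filopodia.

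If the knockout excess is larger on glass, fibronectin is masking the phenotype, and she should keep both surfaces. That comparison does not reveal how the masking comes about. If the excess is clear and similar on both, she can return to fibronectin alone. If neither shows an excess, masking remains possible because glass collects matrix proteins. She should then try poly-L-lysine and confine any negative statement to the surfaces tested.

A clear excess on even one surface counts as a positive, reported with the name of that surface. The extra imaging is justified, and she should add the glass.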